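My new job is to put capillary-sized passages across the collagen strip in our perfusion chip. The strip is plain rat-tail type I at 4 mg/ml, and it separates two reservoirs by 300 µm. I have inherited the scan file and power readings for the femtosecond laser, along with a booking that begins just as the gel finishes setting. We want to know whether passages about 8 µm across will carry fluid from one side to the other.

That booking has to move, because the set gel should spend about 24 hours hydrated before I write. Cavitation pushes collagen aside with gas, and a fresh gel loses the opening when the bubble collapses. An immediate picture could fool me, since bubbles last up to two hours. I will write the following day, let the gas disappear, then check the bore by confocal reflectance and flow with 0.5 µm beads. Evidence for this timing is only qualitative. A shorter delay might do, but I would first have to repeat those checks across several gel ages.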